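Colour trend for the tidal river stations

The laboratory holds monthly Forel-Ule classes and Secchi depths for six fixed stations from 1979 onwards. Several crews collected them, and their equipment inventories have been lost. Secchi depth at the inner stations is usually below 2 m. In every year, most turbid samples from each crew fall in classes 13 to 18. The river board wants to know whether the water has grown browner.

False browning can arise when early crews use only the Forel set (1-11) and later crews add the Ule set (12-21). Its sign is a period in which turbid water almost never scores above 11. Here every crew regularly recorded 13 to 18 in every year, so Ule was in use throughout. Keep the whole record and run the ordinary analysis.

1. Set entries outside 1-21 to missing, consulting the field sheets where possible. Such values are not classes on the scale and may be copying errors.
2. Remove duplicate rows and review unusual readings against Secchi depth and field comments. Retain plausible extremes, because floods and blooms produce real ones.
3. Tabulate coverage by station, month and year. A shift towards inner stations or wetter months could change a pooled summary without any change in the river.
4. Plot each station's readings through time, using medians for summaries. The classes are ordered, but their steps need not represent equal colour differences. Plots also reveal reversals that a single trend statistic would hide.
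5. Run a seasonal Kendall test at each station over all years, correcting for ties. Comparing each month only with the same month in other years removes the seasonal cycle, and ties are frequent with whole-number classes.
6. Check for serial correlation. If it is present, use a corrected test or resample blocks of years, since dependent readings can exaggerate significance.
7. Examine Secchi depth in the same way for context. Colour and transparency need not move together, and depths rounded to whole metres can mask change at the inner stations.
8. Report direction, Kendall tau and significance for all six stations, with early and late median classes to convey size. State that high classes occurred throughout, so readers know why all years were retained. A consistent rise can be reported as browning.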